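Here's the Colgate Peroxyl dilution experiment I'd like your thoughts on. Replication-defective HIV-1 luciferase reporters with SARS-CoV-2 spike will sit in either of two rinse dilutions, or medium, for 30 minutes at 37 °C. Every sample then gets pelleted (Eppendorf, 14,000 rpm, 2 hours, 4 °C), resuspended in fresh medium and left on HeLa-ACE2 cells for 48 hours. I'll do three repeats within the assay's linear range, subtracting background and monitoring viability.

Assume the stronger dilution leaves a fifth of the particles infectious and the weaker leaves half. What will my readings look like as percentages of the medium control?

Your spin also extends contact with the rinse by two hours. Cooling to 4 °C should slow peroxide chemistry by roughly ten- to fortyfold, making that equivalent to about 3 to 12 extra warm minutes. If killing continues steadily, 20% could become roughly 11–17% and 50% roughly 38–47%, with smaller shifts if the medium has already consumed peroxide.

The rinse's humectants and surfactants could also alter recovery by thickening the liquid or loosening the pellet. However, two hours at roughly 20,000 g is ample for lentiviral particles in a small tube, and dilution should leave little viscosity difference. Losses shared with your medium control cancel.

Finally, residual rinse could injure the HeLa cells and lower luciferase. Removing the supernatant should cut its concentration by a further factor of tens, and your viability measurements would reveal substantial toxicity.

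With a single-round reporter in its linear range, signal should track surviving infectious particles. Expect about 20% of the medium control for the stronger dilution and about 50% for the weaker, possibly somewhat lower because of the cold contact time.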